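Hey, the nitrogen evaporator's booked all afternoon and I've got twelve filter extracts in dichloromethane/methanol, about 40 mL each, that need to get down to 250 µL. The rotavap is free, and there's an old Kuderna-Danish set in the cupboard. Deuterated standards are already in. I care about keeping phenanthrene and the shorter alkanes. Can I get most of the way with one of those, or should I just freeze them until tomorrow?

Use the rotavap today. It will take you to about 1 mL with good phenanthrene recovery, provided the flask never goes dry. Kuderna-Danish retains volatiles well with dichloromethane alone, but methanol makes it slow and needs a much hotter bath.

1. Use a 100 mL pear-shaped flask, with the bath at 30 °C and the condenser well chilled.
2. Start around 600 mbar and ease down as the dichloromethane comes off. The remaining methanol will need roughly 150 to 200 mbar. Lower the pressure gradually and use a clean bump trap.
3. Stop at 1 to 2 mL and vent straight away. Marking that volume on the flask beforehand makes it much easier to judge.
4. Transfer to a graduated conical vial or concentrator tube with two or three 0.5 mL dichloromethane rinses. Rinse the trap between samples.
5. Cap with PTFE liners and freeze until the nitrogen is free. Then finish to 250 µL under a stream that barely dimples the surface, at no more than 30 °C, rinsing the walls once on the way down.

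Allow about 15 to 25 minutes per extract. The concentrate will be mostly methanol, so the final blowdown will be slower than you might expect. If you plan to silylate, that aliquot must be free of methanol, so dry it separately and measure the volatile compounds in the undried portion.

Alkanes below about C15 are the most vulnerable. Your deuterated standards will correct for modest losses, but only for compounds of similar volatility, so a heavy alkane standard won't cover the light ones. If you can, run a spiked solvent blank first and compare light and heavy standard recoveries.

If you can't watch the rotavap, or its vacuum is hard to control, freezing the full extracts at −20 °C overnight is perfectly fine. Mark the levels, keep them dark, and let them reach room temperature before opening so water doesn't condense inside.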